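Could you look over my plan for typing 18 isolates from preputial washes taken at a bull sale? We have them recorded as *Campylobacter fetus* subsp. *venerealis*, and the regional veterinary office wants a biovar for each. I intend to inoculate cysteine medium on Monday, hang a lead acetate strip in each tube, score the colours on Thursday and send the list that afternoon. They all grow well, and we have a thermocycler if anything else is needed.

Arrange for someone to come in on Saturday. Roughly one intermedius isolate in five still leaves the strip white after three days, even with good growth, so your Thursday list could wrongly call those biovar venerealis. Most will show themselves by day five.

1. Before Monday, confirm that every isolate is PCR-positive for both nahE and ISCfe1. Subspecies *fetus* usually makes H₂S as well, *C. hyointestinalis* can carry ISCfe1, and glycine tolerance can give the wrong subspecies. Primers for the ISC2 region are sensible, as the 2007 primers are predicted to miss some strains. If you use the older pair, retest anything with only nahE using ISC2.

2. On Monday, put the tubes in a sealed container under microaerobic conditions at 37 °C. Include an uninoculated tube, since contamination can pass for a late positive, and ideally a known strain of each biovar.

3. On Thursday, record blackened strips as intermedius. Enter every white strip as pending, and continue its microaerobic incubation.

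4. On Saturday, read them again. Provided the controls are sound, any newly blackened strip also means intermedius.

5. Run the published L-cysteine transporter PCR on whatever is still negative. A 714 bp band means intermedius, and a 310 bp band reflects the partial deletion in biovar venerealis. If nobody can cover Saturday, run this on all of Thursday's negatives instead.

6. State the method and incubation time beside each result. Where a white strip comes with a 714 bp band, favour intermedius and give both findings. Sequencing can check the transporter if needed. A day-five negative without PCR is only presumptive biovar venerealis.

Support for the longer incubation is limited and does not cover other media or times beyond five days, so keep both readings and compare them with PCR in your own hands. Tell the office about confirmed infections straight away, as both biovars cause the disease.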